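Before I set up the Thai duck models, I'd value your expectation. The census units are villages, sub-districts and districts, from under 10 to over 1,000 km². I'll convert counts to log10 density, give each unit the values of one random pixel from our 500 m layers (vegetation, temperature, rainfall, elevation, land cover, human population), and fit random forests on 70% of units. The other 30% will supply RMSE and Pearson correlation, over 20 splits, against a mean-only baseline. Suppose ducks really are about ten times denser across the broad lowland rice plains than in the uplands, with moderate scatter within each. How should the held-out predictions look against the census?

My first thought is whether one 500 m pixel can speak for a whole unit. A district of 1,000 km² contains about 4,000 pixels, and mine could land on a town, a reservoir or an isolated hill. To erase the signal, though, those draws would have to confuse lowland with upland much of the time. The plains are broad, and elevation, temperature and rainfall vary smoothly across them, so even an odd land-cover pixel will usually sit in the right region. I'd expect real damage mainly in large districts straddling the boundary.

Next I wonder about unit size. A village with one big flock can have an extreme density, while another has no ducks and no defined logarithm. Many zeros with a tiny added constant could dominate the RMSE, so I'd choose that treatment beforehand. With the moderate scatter you describe, however, a full log unit of contrast should remain clear.

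Random splits also put neighbours in both training and test sets. That would flatter a claim about predicting distant regions, but the lowland contrast is real here, and the scores are reasonable for filling gaps within this census.

To size things roughly, I'll assume similar numbers of lowland and upland units and a within-zone standard deviation of 0.4 log units. The between-zone standard deviation is then 0.5, giving a baseline RMSE near 0.64. Identifying the zone perfectly would give an RMSE of 0.4 and a correlation near 0.78.

So I expect held-out predictions to track the census clearly and beat the mean-only baseline in essentially every split, with a correlation of roughly 0.65 to 0.8 and an RMSE of roughly 0.4 to 0.5. The plot should show two overlapping clouds nearly one log unit apart, with the highest densities underpredicted, the lowest overpredicted, and weaker agreement within each zone.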